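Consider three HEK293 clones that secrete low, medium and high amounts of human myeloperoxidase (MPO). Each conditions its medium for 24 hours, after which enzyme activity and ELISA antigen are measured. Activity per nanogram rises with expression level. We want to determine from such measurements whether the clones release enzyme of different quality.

Let T be total secreted MPO and q its specific activity at release, relative to a purified standard. Hydrogen peroxide from cells and light-exposed medium then destroys activity, leaving a surviving fraction f. The ELISA still reports T, whereas activity, calibrated against that same standard, is A = q × f × T.

Hence A/T = q × f. The ratio reliably ranks q only if the clones share f, yet survival varies and is probably poorest in weak expressors. Because the damage is irreversible, nothing done after harvest can raise f.

We must therefore drive f toward 1 during culture. Supply catalase in complete medium, exclude light, and replace the medium daily. Titrate from about 0.5 µM, adopting one concentration at which A/T levels off for every clone. Maintain protection with 50 nM more at collection.

Measuring A requires peroxide, so the catalase must now go. Capture MPO on plates coated with 2 µg/mL polyclonal antibody, wash, and develop with TMB for 30–45 minutes. Obtain T from other wells, since the reaction can destroy antigen.

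Now 100 × A/T approximates q as a percentage, and a clone's unprotected ratio divided by its protected ratio estimates f.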